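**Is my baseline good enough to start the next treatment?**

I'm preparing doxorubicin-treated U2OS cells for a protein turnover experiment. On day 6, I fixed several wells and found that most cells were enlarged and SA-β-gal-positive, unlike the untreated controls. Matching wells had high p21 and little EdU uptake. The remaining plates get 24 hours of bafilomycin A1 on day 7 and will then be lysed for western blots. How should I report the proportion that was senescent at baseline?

Most people would start by counting blue cells, and that is right here. SA-β-gal becomes unreliable when cells receive bafilomycin before staining, because the signal can stay suppressed for a week after washout. That calls for scoring DNA content, size and arrest markers instead. Your wells were fixed on day 6, before any inhibitor was added, so they cannot be affected. Divide blue cells by total cells in randomly chosen fields, use the same threshold for untreated controls, and report the percentage alongside your p21 and EdU results.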